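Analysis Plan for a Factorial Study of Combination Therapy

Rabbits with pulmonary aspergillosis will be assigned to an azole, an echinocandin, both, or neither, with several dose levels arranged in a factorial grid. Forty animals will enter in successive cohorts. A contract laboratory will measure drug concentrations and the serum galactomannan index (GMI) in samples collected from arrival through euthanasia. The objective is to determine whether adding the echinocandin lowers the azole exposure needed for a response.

The conventional approach would be to assay everything after the final cohort and adjust for baseline. However, some uninfected rabbits have persistently high GMI, which masks change in a way that adjustment cannot reliably undo. A few in the combination cells could resemble antagonism, and removing them afterward could empty a cell. No cohort will therefore be randomized or inoculated until its baseline report has been read.

Eligibility will first be tested during acclimatization, before catheterization. The prespecified limit will start from 0.5 and be verified against local uninfected animals. Rabbits that remain positive on fresh serum will be replaced. Testing will be repeated within a day before inoculation, with same-day reporting. Positives will prompt assays of feed, bedding, fluids, and antibiotics.

The expected screening requirement is N/(1 − p), or 60 for 40 places if the ineligible fraction p is one third. Because that assumption is weakly supported and the benefit of screening is unmeasured, the first cohort will guide reserve purchases.

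Sera obtained before the first dose, at intervals of one to two days, and at euthanasia will be batched under code. Positivity arising after inoculation will not justify exclusion. Any baseline-positive animal dosed inadvertently will contribute pharmacokinetic, survival, culture, and histology data, but no GMI data. A blinded reviewer will apply this rule, and exclusions will be tabulated by cell.

Linked pharmacokinetic-pharmacodynamic modeling will estimate individual exposures, final GMI, and area under the GMI curve. At each echinocandin level, both responses will be fitted to E = E0 − Emax × X^H/(X50^H + X^H). Here X is azole exposure, E0 the response without azole, Emax the maximal reduction, X50 the half-maximal exposure, and H the slope. Dose fractionation will determine the exposure measure. Exposures matching a licensed drug's effect at human exposures will be compared across levels.

Diagnostics will comprise verifying that controls rise from low values, reviewing baselines and lungs for flat, high profiles, and refitting without exclusions.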